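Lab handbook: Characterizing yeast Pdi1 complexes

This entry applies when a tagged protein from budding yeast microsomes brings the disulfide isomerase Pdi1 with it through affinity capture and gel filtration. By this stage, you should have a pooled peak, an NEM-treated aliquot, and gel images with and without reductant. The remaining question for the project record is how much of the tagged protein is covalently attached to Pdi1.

NEM can miss an apparently buried resolving cysteine, which then severs the linkage upon unfolding, however generously you block. This is unproven for most partners, so check yours.

1. Measure the molar ratio in reducing lanes, because it is independent of bond survival.
2. Substitute alanine for each active site's second cysteine separately, to prevent cleavage. Reject complexes with altered migration, which may be unnatural.
3. Compare 1 − (nonreduced monomer ÷ reduced monomer) at equal loads. A jump implicates that cysteine.
4. Record everything, marking wild type as a minimum. Mutants can overestimate by capturing transient bonds.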